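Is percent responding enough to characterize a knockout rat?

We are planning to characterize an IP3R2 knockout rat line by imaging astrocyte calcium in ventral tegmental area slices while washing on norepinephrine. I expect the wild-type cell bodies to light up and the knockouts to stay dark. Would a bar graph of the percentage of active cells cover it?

Best answer: That graph could make a real knockout look normal. In slices of this region from young adult mice, most knockout cell bodies can still respond, giving a plateau around one third the height of wild-type oscillations. That is a reason to look for the same thing in rats.

Labs disagree on whether even wild-type mouse cells respond, so establish that your wild-type rats do before reading anything into dark knockouts. Then image littermates identically and normalize to a fixed pre-drug baseline. Build your figure around responders' peak height, first-minute area and trace shape.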